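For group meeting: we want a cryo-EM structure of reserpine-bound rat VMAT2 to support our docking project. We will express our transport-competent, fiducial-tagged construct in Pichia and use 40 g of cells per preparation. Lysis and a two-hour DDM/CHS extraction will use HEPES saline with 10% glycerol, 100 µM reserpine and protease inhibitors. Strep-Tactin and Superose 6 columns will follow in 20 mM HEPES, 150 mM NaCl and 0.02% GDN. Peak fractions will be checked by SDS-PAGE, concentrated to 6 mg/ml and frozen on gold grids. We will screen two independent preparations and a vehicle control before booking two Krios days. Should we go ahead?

We have plenty of reserpine in the extraction. Assuming about 200 ml, 100 µM supplies 20 µmol against perhaps tens of nanomoles of transporter, so even heavy partitioning into micelles should leave an excess. What we lack at that point is a proton gradient. Reserpine binds the cytoplasm-facing state of VMAT2, and proton-driven cycling greatly speeds formation of its tight complex. We first add the drug as lysis dilutes the ATP, and then detergent abolishes any remaining gradient. More drug or a slightly longer extraction may not compensate, so we risk purifying excellent, largely empty transporter, an outcome on which labs' results disagree. We can't be certain, because our fiducial might favour the receptive state, but transport competence only shows that the construct works when energised.

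Could we also lose the drug on two columns without it? Loosely associated reserpine would wash away, but the properly formed complex dissociates very slowly, so loading is the larger worry. Supplementing the columns would not necessarily create a complex that never formed. Cell mass and particle size concern us less, since 40 g is a reasonable scale, the fiducial should support alignment, and screening will expose poor yield or bad ice.

Those checks will not establish occupancy, however. Treated and vehicle samples could look identical by gel filtration, SDS-PAGE and screening classes, leaving us to discover an empty pocket after two Krios days.

We should go ahead with one preparation and its vehicle control, but incubate the live, fed cells with about 10 µM reserpine for an hour before harvest, while their internal compartments are still acidified. Since uptake into Pichia is uncertain, we will measure reserpine per transporter in the Superose peak by LC-MS, using vehicle peak spiked with known drug for calibration. We book the Krios once occupancy approaches one and the second preparation agrees.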